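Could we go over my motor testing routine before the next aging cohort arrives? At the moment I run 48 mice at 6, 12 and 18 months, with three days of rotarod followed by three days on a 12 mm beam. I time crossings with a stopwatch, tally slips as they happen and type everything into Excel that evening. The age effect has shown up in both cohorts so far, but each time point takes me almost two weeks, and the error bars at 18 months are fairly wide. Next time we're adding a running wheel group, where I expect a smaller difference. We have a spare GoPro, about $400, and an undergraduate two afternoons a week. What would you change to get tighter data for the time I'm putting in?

I'd put the GoPro on the beam and score from video, since timing and counting slips simultaneously is probably your most avoidable source of noise.

1. Spend about $100 on a fixed mount, light and mirror to show the belly and both hindfeet. Film at 120 frames per second, with a coded ID card starting each clip.
2. Put another $100 toward two infrared break-beam sensors and an Arduino that logs crossing times to a file. Enter rotarod results between trials to eliminate the evening typing.
3. Have the undergraduate score slips and pauses blind and mark each trial as a walk, crawl or failure, and rescore 15% yourself to check agreement. Crawling can hide impairment behind a normal time, though not in every line. If any mice crawl, check crawled against walked times and compare how often each group walks.
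4. Keep two beam training days, but score only day three, averaging three crossings. If your old data show the same age effect with two rotarod days, drop the third.
5. Fit a mixed model with baseline performance and weight. Much of the spread at 18 months is probably biological, and this also retains data from mice lost early.

Before starting, run a power calculation using your 18-month variance, because the smaller wheel effect may need more animals. Randomize by cage, account for cage in the analysis, and give controls locked wheels. Use the stopwatch alongside the sensors for one session so you can relate the new times to your earlier cohorts.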